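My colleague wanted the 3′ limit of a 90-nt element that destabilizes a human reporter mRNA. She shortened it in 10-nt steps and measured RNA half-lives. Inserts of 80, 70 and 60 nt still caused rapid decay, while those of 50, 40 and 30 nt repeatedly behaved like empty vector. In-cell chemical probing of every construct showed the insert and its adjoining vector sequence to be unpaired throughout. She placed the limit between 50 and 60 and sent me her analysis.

I agree with her boundary. When reviewing a deletion series, I ask whether the inactive constructs could all contain part of a broken structure. Such a leftover may pair with the functional region and silence it, making dispensable sequence look necessary. Where that is possible, I request cuts beyond the entire structure and judge the boundary by the shortest insert that works.

Her probing answers the question. The full element has no folded domain to break, and the shortened inserts remain unpaired, including at their new junctions. The inactive versions therefore are not hiding a working core in a new helix. Loss of a short recognition motif, or of enough copies of one, is the natural reading, and I would not request further cuts to look for recovery.

She should carry on with the 60-nt insert, trim its 5′ side until rapid decay is lost, and confirm that the smallest active fragment uses the original decay pathway. She can then make equal-length substitutions, including across positions 51–60, to separate a sequence requirement from a spacing requirement.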